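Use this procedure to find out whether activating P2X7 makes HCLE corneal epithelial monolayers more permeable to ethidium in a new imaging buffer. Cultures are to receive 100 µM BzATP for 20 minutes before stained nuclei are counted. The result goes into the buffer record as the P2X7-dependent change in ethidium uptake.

1. Use ethidium alone. Large-pore claims also require TO-PRO-3, because these monolayers admit ethidium without detectable entry of that larger dye. This question makes no claim about pore size.
2. Prepare vehicle, BzATP, and BzATP plus selective antagonist wells, to distinguish background from receptor-dependent staining.
3. Incubate at 37°C and 5% CO2, keeping conditions equal across wells.
4. Score attached cells only, since shedding cells can stain regardless of treatment.
5. If BzATP raises uptake above vehicle and the antagonist reduces it, record a P2X7-dependent increase in ethidium permeability.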